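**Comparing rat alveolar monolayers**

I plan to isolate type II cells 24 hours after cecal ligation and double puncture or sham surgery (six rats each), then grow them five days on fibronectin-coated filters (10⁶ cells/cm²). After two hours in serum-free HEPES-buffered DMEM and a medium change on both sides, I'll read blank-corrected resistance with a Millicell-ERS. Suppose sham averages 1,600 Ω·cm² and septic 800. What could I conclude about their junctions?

The meter responds to every route by which ions cross the filter: through junctions, through cells and through any uncovered patches. These routes lie in parallel, so their conductances add. Sham monolayers conduct 0.625 mS/cm² and septic ones 1.25, leaving an extra 0.625 mS/cm² to explain.

If the junctions were identical, could sodium channels and pumps supply that much? Rat alveolar monolayers typically carry a few µA/cm² of active current. With an effective driving force of roughly 100 mV, that implies around 0.05 mS/cm² for the sodium pathway. Even allowing a generous 0.1 to 0.2 for all cellular routes, sepsis would have to raise their conductance at least fourfold and sustain it through five days of culture. That is unlikely, particularly as inflammatory injury often depresses sodium transport, which would raise resistance.

Incomplete coverage could also imitate leaky junctions. Bare filter conducts so well that roughly one to a few percent of exposed area could supply the difference, and blank subtraction would not remove it. Dense seeding and five days of spreading on fibronectin favour closed sheets, but resistance alone cannot confirm this. Gaps would tend to give erratic readings between filters, visible defects on staining and a marked rise in large dextran flux. With both junctions and coverage unaffected, the groups should read about the same.

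Provided the sheets are confluent, the reasonable conclusion is that cells from septic rats form junctions that are roughly twice as conductive to small ions, although 800 Ω·cm² is still a substantial barrier. Because these junctions were rebuilt in culture, the result points to a change that persists in the recovered cells. It does not identify the proteins responsible or establish a leak to albumin-sized solutes. Staining the same filters for ZO-1 and nuclei would confirm coverage, and tracer flux would show whether the defect extends beyond ions.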